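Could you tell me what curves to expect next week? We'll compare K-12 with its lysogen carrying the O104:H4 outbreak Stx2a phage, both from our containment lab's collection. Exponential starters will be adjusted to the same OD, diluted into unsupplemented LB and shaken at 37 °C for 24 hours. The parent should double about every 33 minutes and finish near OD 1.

Unequal inocula are the usual worry, but your matched exponential starters take care of that. More important is that one strain carries something able to destroy it, and your run passes from plenty into starvation. Dormancy in one physiological state doesn't guarantee dormancy in the next. If you projected the lysogen's plateau from its early growth, treating the prophage as silent throughout, you could overshoot severalfold.

For this particular phage, expect overlapping exponential curves, a peak near the onset of stationary phase, and then a decline to around OD 0.1-0.3. The cause is probably induction and lysis, though the trigger is unknown. Don't reuse the forecast for other Stx2a phages, since uninduced 933W lysogens can release no detectable phage.

Run a pilot to establish the timing and depth, and report doubling time, peak OD, final OD and the fraction lost from the peak. Before calling any shortfall metabolic, use qPCR to see whether the phage-to-chromosome ratio rises between the starter and the final whole culture.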